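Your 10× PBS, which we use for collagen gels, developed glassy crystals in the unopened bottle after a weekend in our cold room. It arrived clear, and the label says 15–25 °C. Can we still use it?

Yes, almost certainly. The crystals are most likely sodium phosphate, which is much less soluble in the cold and commonly comes out of 10× PBS. Once they have fully redissolved, the buffer is as good as before. Don't pour any off first, because the liquid is currently short of phosphate and its pH has shifted, which could change how your collagen gels.

1. Check that the bottle has no cracks or leaks, and leave it sealed to keep it sterile.
2. Stand it in a 37 °C water bath with the cap above the waterline, swirling every 10 minutes or so. Allow 30 to 60 minutes, or longer for large crystals. Room temperature with occasional mixing also works, but may take overnight.
3. Invert it several times and check the bottom against a light, since the last transparent crystals are easy to miss.
4. Once it is clear, use it as usual and store it at 15–25 °C.

Replace the bottle only if the seal has failed, or if solids or cloudiness remain after a few hours of warming and mixing.

When you make your gels, chill just a small aliquot shortly before use, as the crystals can return during a long spell on ice.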